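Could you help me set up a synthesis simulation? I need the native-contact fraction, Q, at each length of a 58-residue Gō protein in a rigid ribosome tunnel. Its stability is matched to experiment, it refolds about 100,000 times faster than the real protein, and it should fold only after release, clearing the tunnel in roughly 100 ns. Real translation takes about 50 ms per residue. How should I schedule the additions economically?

With stability matched, you can put aside the usual fear of overstrong contacts trapping the chain.

The limit on economy may come from building something inside a narrow tube. Space at the entrance becomes free only as earlier material moves off, so rushing the supply tends to squeeze the contents together.

Your chain frees that space by diffusing outward. Since it folds after release, you may be tempted to race through synthesis at 10 ns per residue. That can push Q upward, apparently through crowding, and you would report structure that slower growth doesn't produce.

Your interval therefore has to cover transport along the tunnel as well as local folding. Begin by preserving relative rates: 50 ms divided by 100,000 gives 500 ns per residue. That exceeds your escape time, which is encouraging but not conclusive. Run 30 to 50 independent trajectories there and at 5,000 ns, and compare mean Q at each length. If they agree within uncertainty, you can try 50 ns against 500 ns for later work. Use the shortest setting that passes, and go back to the slower one whenever a speedup raises Q.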